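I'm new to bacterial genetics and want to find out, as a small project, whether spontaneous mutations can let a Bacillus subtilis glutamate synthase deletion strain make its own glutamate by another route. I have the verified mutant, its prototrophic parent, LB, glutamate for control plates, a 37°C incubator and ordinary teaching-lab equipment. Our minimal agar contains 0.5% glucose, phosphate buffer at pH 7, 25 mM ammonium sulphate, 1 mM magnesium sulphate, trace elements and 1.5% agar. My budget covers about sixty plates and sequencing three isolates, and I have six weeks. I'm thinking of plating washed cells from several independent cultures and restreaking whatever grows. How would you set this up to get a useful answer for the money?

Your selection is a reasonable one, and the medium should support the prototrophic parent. Would it also support a makeshift replacement for the normal pathway? The likely substitutes, aspartase or glutamate dehydrogenase, ordinarily release ammonium, and driving them backwards should take plenty of it. Your 50 mM ammonium suits the efficient native route but might leave a real suppressor unable to form a colony. I cannot predict the threshold, so I would vary the concentration from the start.

Prepare agar with 25, 75 and 150 mM ammonium sulphate. Grow six independent LB cultures, wash twice, and spread about a hundred million cells from each on every recipe, using eighteen plates. Use six more to streak parent and mutant on each recipe with and without glutamate, which also checks salt tolerance. Incubate them bagged at 37°C for up to two weeks.

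Restreak early and late colonies on the recipe that produced them, and sequence three stable isolates from different cultures by week four. If nothing grows, conclude only that no bypass appeared at these concentrations and cell numbers.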